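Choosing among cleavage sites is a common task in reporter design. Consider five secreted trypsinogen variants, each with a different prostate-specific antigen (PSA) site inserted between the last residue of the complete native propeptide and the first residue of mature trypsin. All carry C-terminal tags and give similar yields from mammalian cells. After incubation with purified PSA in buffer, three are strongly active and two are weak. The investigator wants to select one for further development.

Rank the variants directly by the activity they gain per milligram under identical PSA treatment, and set the two weak ones aside. A poor score can mislead when a new site has replaced trypsinogen's acidic propeptide, because that loss can reduce both expression and the amount of activatable zymogen. Here every variant has the complete propeptide upstream of its site, and yields are alike. The differences can therefore be read as differences in how well the sites work in this reporter, and no rebuilding is needed.

Finish the selection in the ordinary way. Follow the three leaders over time with and without PSA, and choose an incubation at which activation has leveled off. Fit substrate saturation curves, then divide each activated Vmax by its untreated Vmax. Prefer the variant that combines prompt activation with a large ratio.

For the winner, show propeptide removal by immunoblot and establish the cut position by N-terminal sequencing. Before moving to biological samples, test the other proteases they may contain, remembering that enterokinase can activate these proteins and that serum can inhibit PSA.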